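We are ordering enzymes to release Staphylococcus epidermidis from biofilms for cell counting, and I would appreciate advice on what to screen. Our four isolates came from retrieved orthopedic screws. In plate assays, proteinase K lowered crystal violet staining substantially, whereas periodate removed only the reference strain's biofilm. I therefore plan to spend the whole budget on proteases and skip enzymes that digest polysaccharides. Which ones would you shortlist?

Staining falls when a reagent breaks the matrix apart, and periodate may oxidize poly-N-acetylglucosamine (PNAG) while leaving its backbone connected. Your biofilms could therefore need both PNAG and protein, however well the reference responded.

Before ordering, try PNAG-cleaving dispersin B on washed wells at 20 µg/ml for 30 minutes at 30°C. Calculate removal against matched buffer as 100 × (1 − treated/control), after subtracting blanks. Labs differ, and some see no periodate resistance, so repeat periodate alongside to check yours. If dispersin B removes biofilm beyond replicate variation, shortlist it with proteinase K.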